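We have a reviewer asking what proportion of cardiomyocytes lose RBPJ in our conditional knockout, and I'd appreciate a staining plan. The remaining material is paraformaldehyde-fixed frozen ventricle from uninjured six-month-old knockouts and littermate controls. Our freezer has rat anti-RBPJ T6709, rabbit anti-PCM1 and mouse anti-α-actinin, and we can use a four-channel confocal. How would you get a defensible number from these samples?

An unstained nucleus is evidence of deletion only if it would have stained with the gene intact. T6709 is unlikely to meet that condition here. Its signal tracks Notch activation and is almost absent from uninjured adult heart, although RBPJ is present. Amplification is not a dependable remedy.

1. Obtain an antibody that detects total RBPJ, such as Cell Signaling's rabbit monoclonal D10A4, also called anti-RBPSUH. This choice matters more than any adjustment below.
2. Pair it with your mouse anti-α-actinin, adding wheat germ agglutinin for cell borders and DAPI for nuclei. Your PCM1 antibody is also rabbit, so it would need direct conjugation or a validated sequential protocol.
3. Pilot both genotypes with and without antigen retrieval. The evidence for the clone difference is qualitative and mostly chromogenic, and other labs report mixed results. Check it in your cryosections by staining neighboring sections with T6709, ideally with borrowed injured heart as its positive control.
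4. Block with 5% BSA and leave the primaries on overnight at 4°C. Begin with D10A4 at 1:300, moving toward 1:2,000 if you amplify.
5. Add fluorescent secondaries for one hour at room temperature, and image both genotypes at identical settings.
6. Inspect the pilot before counting. Control cardiomyocytes should have clear nuclear and faint cytoplasmic signal. Non-myocytes in knockouts should stay positive, showing that staining worked on that section. Adopt the condition that best distinguishes the genotypes' cardiomyocyte nuclei.
7. Score the fraction of cardiomyocyte nuclei that are positive in each animal. Calculate protein loss as 1 − (positive fraction in knockouts ÷ positive fraction in controls). Dividing by the control value allows for nuclei that the stain misses even when RBPJ is there.

In your response, name the clone and give both fractions, so the reviewer can see that the protein was detectable in controls.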